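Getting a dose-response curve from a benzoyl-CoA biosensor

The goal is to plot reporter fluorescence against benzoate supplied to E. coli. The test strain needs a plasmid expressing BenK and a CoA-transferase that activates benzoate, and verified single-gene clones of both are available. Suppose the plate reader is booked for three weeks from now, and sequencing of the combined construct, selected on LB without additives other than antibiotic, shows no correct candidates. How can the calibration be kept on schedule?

The usual response is to remake the fragments and pick more colonies, but that keeps chasing a combination that does not clone. In E. coli on rich medium, BenK and a benzoate-activating CoA-transferase are obtainable separately and give no correct clones together. Withholding benzoate does not prevent this. With genes for benzoyl-CoA-consuming enzymes on the same plasmid, the pair can be cloned and both functions survive.

1. Rebuild in one assembly with benK, the transferase and bbsABCD from Geobacter metallireducens.

2. Sequence the entire insert. Toxic constructs select for broken genes, and a broken supply pathway could make a good sensor look unresponsive.

3. Assay thioester formation, then compare growth with and without benzoate against a strain lacking the transporter. For orientation, expect 10 mM benzoate in LB to slow cells carrying BenK alone about threefold and to leave cells without it nearly unaffected.

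4. Record bbsABCD in the strain description, since the curve will describe cells that both make and consume the thioester.

Spend the three weeks on the larger plasmid and calibrate with that strain.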